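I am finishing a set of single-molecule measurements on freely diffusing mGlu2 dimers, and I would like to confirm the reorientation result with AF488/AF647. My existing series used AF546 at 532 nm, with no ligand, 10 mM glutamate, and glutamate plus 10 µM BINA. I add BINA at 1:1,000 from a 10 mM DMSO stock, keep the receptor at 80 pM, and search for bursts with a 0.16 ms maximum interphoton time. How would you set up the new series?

Make a 1 mM BINA stock and add it at 1:1,000. You will have 1 µM BINA with your present 0.1% DMSO, which the other samples should also contain. This change matters most, because BINA brightens the background at 488 nm and your old dose could drown out bursts. Alongside 10 mM glutamate, 1 µM is reported to leave them discernible without sacrificing any reorientation.

Before using protein, run a blank for each of your three conditions at working power. Your search threshold is about 6 kHz, and the blanks must be far below it. I cannot predict their rates, as the effect has only been noted qualitatively on one microscope.

Next, test 1 and 10 µM on your AF546 reorientation sensor with glutamate present. Matching active fractions will show that the smaller dose saturates.

Then collect the AF488 series. Remove background rate × burst duration from each channel using the matching blank, compare the two series by state populations, and put both BINA doses in your legend.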